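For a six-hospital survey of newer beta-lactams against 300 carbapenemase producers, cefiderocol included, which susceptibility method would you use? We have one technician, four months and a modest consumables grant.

I'd use EUCAST disc diffusion for all 300 at one site, but budget for cefiderocol broth microdilution on most metallo-beta-lactamase (MBL) producers. Discs are cheap and manageable for one person, but in MBL-producing Enterobacterales, especially NDM Klebsiella, they can greatly overstate cefiderocol resistance, even below the area of technical uncertainty (ATU). The likely reasons are MICs near the breakpoint and uptake that depends on the medium's iron.

Assuming mostly Enterobacterales, test cefiderocol, ceftazidime-avibactam, meropenem-vaborbactam, imipenem-relebactam, aztreonam-avibactam and meropenem, which fit on one 90 mm Mueller-Hinton plate. Use a 0.5 McFarland suspension from a pure overnight culture and incubate at 35°C for 18 hours. Run E. coli ATCC 25922 each day, with K. pneumoniae ATCC 700603 and BAA-2814 to check the inhibitors, and add P. aeruginosa ATCC 27853 for cefiderocol.

At 40 to 50 isolates a week, allow three weeks for ordering and a pilot, seven for testing and the rest for confirmation and analysis. Pilot the agar and discs against cefiderocol MICs on your own MBL producers, then buy single lots, because zones vary between manufacturers. If most would need confirming, go straight to microdilution for that group. Freeze isolates on arrival, keep one per patient per species and record diameters as well as categories.

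Reserve at least a third of the budget for MICs, more if NDM dominates. Confirm every MBL producer with a cefiderocol zone within or below the ATU, then other borderline or unexpectedly resistant results, and add about 20 clear results as a check. Use iron-depleted broth through a reference laboratory, or a validated commercial kit after checking current EUCAST warnings, and refer some discordant isolates, as kits also make errors. If money runs short, confirm a random sample and report the rest as unresolved.

If MIC distributions are the main aim, dried microdilution panels with separate cefiderocol testing are better, though you would probably have to test fewer isolates. The same applies if Acinetobacter is a large share, as disc criteria are limited. Gradient strips are useful for spot checks of the inhibitor combinations, but I wouldn't rely on them for cefiderocol.

Present results by carbapenemase type and hospital, since one NDM outbreak could dominate the pooled figures. State the method, and label any disc-only cefiderocol susceptibility rate in MBL producers as a provisional lower estimate.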